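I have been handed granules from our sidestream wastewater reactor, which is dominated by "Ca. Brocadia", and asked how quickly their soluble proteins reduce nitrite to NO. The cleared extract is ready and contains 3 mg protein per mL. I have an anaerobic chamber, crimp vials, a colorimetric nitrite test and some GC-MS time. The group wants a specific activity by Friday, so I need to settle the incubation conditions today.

A rushed number could be too low if I put the vials on a shaker out of habit. NO probably inhibits the reaction, so driving it out sounds sensible. Yet in "Ca. Kuenenia" extracts, extra headspace helps while shaking has been seen to lower activity. That evidence is thin, the cause is unknown, and my organism is different. I will leave the vials standing unless my own comparison favors shaking. NO should escape a millimeter of liquid within minutes anyway.

1. I will prepare anoxic 200 mM phosphate, pH 6.2, with 1 mM ascorbate and 0.2 mM phenazine ethosulfate. More acid, or ascorbate above 2 mM, could reduce nitrite chemically.
2. I will dilute the extract into this to 30 µg/mL, start with 0.5 mM nitrite, and seal 0.3 mL portions in 20 mL vials.
3. The main set will stand in the dark at 30 °C. Matched replicates will be shaken, and both sets get enzyme-free blanks.
4. I will measure nitrite at the start and hourly for four hours. Turnover may be only about 1 µM per minute, so half an hour would tell me little. If depletion is faint or curved, I will change the loading or duration.
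5. I will subtract the blank rate, then divide consumption in µM/s by 0.03 mg/mL to get nkat/mg. The crude extract reference of about 0.7 is only a rough guide for these granules.

I also need vials lacking ascorbate or mediator, which should be essentially inactive. Because NO can be reduced further, I will use the GC-MS time for a balance with ¹⁵N-nitrite under helium. Moles of nitrite lost should match NO + 2 × N₂O + 2 × N₂, counting dissolved gas by Henry's law, and hardly any ammonium should form.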